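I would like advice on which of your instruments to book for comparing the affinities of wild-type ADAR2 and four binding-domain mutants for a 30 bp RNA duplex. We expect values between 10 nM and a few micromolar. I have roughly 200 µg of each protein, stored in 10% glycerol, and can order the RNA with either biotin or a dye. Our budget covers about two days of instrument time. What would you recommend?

Book a plate reader with fluorescence polarization. It covers your affinity range, uses little protein and should finish all five within a day.

1. Order the duplex with one 5′ fluorescein and use it at 1 to 2 nM.
2. Prepare 16 twofold protein dilutions from about 10 µM, using 20 µL per well in black, nonbinding 384-well plates. Triplicates consume about 100 µg of full-length ADAR2.
3. Try 20 mM HEPES pH 7.5, 100 mM KCl, 1 mM DTT and 0.01% Tween 20. Match glycerol across wells, because viscosity affects polarization.
4. Pilot wild type first, reading at 30 and 60 minutes to confirm equilibrium.
5. Compare the titrations on native gels, since ADAR2 can dimerize and mutations might alter assembly. If a mutant's complex runs slower, size it by gel filtration at three protein concentrations. Kd changes measure a domain's contribution only when stoichiometries match.

Keep day two for repeats, or microscale thermophoresis with the same RNA if the signal change is small. Choose BLI or SPR with biotinylated RNA only if you need kinetics.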